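When a control condition produces part of the response under study, less remains for the experiment to detect.

Some DNA damage assays use repair inhibitors to turn lesions into measurable breaks. For unknown reasons, a dose tolerated by simple cell layers raises damage in differentiated airway cultures. Controls start high, and a harmful chemical has less room to stand out.

Similarly, bare steel can greatly reduce recoverable virus during prolonged wet contact. An antiviral coating judged only against that steel may look worthless until inert plastic is included. In each case, the background has consumed the range.

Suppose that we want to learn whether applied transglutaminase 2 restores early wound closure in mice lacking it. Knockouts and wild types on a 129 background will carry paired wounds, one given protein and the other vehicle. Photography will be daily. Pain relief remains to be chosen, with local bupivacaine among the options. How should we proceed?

Pain relief will enter every baseline, where, like the inhibitors or the steel, it could supply the effect we need to see. Slowed wild types would leave no apparent deficit to rescue, and we might dismiss both gene and protein.

Bupivacaine at the site can delay early closure for days and make the genotypes indistinguishable, despite equal dosing and an unchanged final closure day. The evidence across laboratories is inconsistent, so test this first. Randomise each genotype to bupivacaine or saline, giving all animals alternative analgesia chosen with a veterinarian, and compare fractional wound areas over days 0–5. Overlap with the drug cannot establish that the gene is unneeded. If the deficit appears only with saline, perform the paired rescue without bupivacaine.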